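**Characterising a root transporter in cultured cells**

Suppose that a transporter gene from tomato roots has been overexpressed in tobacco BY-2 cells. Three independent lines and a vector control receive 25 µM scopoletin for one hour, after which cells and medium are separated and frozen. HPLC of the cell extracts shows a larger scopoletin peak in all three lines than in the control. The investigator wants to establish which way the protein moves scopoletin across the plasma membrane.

This peak cannot establish direction. Tobacco cells rapidly store scopoletin as glycosides, and an exporter can shrink that large reserve while raising the small free pool, even in every independent line.

Quantify scopoletin and its glycosides in both cells and medium by LC-MS, calibrating the glycosides against scopolin. Add the forms together, in moles per incubation, to obtain C for cells and M for medium. Provided that recovery of the dose is similar between lines, a lower C/(C + M) than the control, with more compound outside, supports net export. The opposite pattern supports import.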